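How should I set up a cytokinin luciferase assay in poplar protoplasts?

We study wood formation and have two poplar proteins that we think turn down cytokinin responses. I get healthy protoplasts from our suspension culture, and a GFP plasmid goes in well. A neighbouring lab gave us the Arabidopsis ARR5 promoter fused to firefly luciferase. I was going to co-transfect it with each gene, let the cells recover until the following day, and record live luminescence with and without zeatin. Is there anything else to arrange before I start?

Plan on reading about six hours after transfection, and get a plasmid for a B-type response regulator such as ARR2. In Arabidopsis suspension protoplasts, overnight recovery raises basal light and hides most of the induction, presumably because luciferase piles up. Even with an early start, hormone adds little to the reporter's output unless a B-type regulator is supplied, which increases the specific signal by around an order of magnitude. Without both changes, a good inhibitor can look inactive.

That guidance rests on one dark-grown Arabidopsis culture, so check it in poplar first.

1. Try starts at six and eight hours, with your next-day schedule alongside. Cross these with 0, 0.5, 1 and 2 µg ARR2 plasmid, using about 200,000 cells and 3 µg reporter. Keep total DNA constant and use four to six transfections per condition.
2. At each start, divide the sample between two wells and add 200 µM D-luciferin. Read every five minutes at about 25 °C.
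3. After an hour of baseline, give one well 1 µM trans-zeatin and the other mock. Carry on for ten hours.
4. Integrate the baseline for basal activity. Integrate the post-treatment curves and subtract mock from zeatin to get S. Keep the conditions with the best S relative to replicate variation, which may not be the brightest ones.
5. Repeat under those conditions with 1–2 µg of each poplar gene, with and without ARR2. Retain the reporter-only and ARR2 controls. Check that ARR22 blocks the ARR2 response and that its non-phosphorylatable form does not.
6. Express inhibition as 1 − S(ARR2 plus poplar gene)/S(ARR2). Dividing total light values would understate it.
7. Verify that your proteins are made, and correct uneven transfection with co-transfected GFP. Run an ARR22 dilution series before trusting a negative, as abundant ARR2 might overwhelm a mild inhibitor.
8. Retest hits with constitutively active ARR2 D80E, which should escape anything acting on the upstream phosphorelay.

Do not use qPCR alone to justify the longer recovery. Native genes can still respond well when the luciferase readout no longer does.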